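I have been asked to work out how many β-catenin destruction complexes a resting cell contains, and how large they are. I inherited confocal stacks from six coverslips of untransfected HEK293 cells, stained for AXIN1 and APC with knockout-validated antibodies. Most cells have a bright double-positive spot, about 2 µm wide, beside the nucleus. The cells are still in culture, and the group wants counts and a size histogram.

I should co-stain for E1B-55k and score whatever it encloses separately before I count any complexes. HEK293 cells make this adenoviral protein constantly, and it gathers endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm. Leaving the cells untransfected gives me no protection. Neither do validated antibodies, since the proteins really are there. A simple count could give me one giant complex per cell while missing the dispersed ones.

Labs differ in how clearly they see these bodies, and lying beside the nucleus does not prove a spot artificial, so I need to test our stock.

1. I will collect new stacks of AXIN1, APC and E1B-55k, using direct conjugates if the antibody hosts clash. Cells lacking E1B-55k will set that channel's threshold.
2. I will segment E1B-55k in three dimensions and fill enclosed holes, because it forms a shell around the other proteins. My resolution and registration error will set the margin. This masking rule has not been benchmarked, so I will inspect the overlays.
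3. I will label overlapping AXIN1/APC objects as E1B-associated, whatever their size, and remove them before thresholding dimmer foci.
4. I will run two independent E1B-55k siRNAs and a control, with an immunoblot at about 72 hours. Dependent bodies should mostly disperse. Any leftover E1B-55k rods get masked too.
5. I will report aggregates, remaining foci and diffuse signal for at least 100 cells per condition.
6. I will repeat the measurement in an unrelated line with intact WNT signaling and no E1B-55k.

That last line should carry our claim about normal cells, because a mask cannot put trapped protein back in the cytoplasm. The histogram will say "candidate complexes," since native ones may be too small for our confocal to resolve.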